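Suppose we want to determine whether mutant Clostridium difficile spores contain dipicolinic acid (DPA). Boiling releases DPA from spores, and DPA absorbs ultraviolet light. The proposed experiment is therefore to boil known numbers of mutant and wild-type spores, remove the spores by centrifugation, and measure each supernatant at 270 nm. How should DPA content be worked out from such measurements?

A supernatant's absorbance is the sum of contributions from everything dissolved in it. After blanking on buffer, we can write:

Boiled A270 = D + B

Here D comes from DPA released by boiling, and B is background. Treating the reading as DPA assumes that B is negligible. That fails for spoVAC and dpaAB mutants, where DPA is almost absent but B can be large.

An unboiled sample estimates B. Since B varies between preparations, split each preparation, wild type included, into equal aliquots. Boil one and hold the other at 37°C for an hour, then pellet and read:

D ≈ boiled A270 − unboiled A270

Retain both numbers, because a large B or a small difference signals trouble.

Subtraction cancels only shared background, so confirm DPA with terbium, which eliminates the false signal. Combine 10 µl of each supernatant with 115 µl of 1 mM Tris and 150 mM NaCl, with and without 800 µM terbium chloride. After 15 minutes, excite at 270 nm and record emission at 545 nm. Report DPA from this fluorescence, using standards in the same buffer.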